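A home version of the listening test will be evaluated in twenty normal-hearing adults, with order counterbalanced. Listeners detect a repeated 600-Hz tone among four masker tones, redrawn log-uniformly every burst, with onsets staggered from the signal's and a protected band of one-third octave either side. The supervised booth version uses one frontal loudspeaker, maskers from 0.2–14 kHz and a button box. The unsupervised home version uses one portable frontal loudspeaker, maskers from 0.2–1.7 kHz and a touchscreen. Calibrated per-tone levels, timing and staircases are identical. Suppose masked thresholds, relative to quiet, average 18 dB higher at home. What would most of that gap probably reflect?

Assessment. A home deficit invites an explanation in terms of noise, distraction and equipment, but the two versions also present different stimuli. Excluding the protected band, the booth maskers occupy about 5.5 octaves and the home maskers about 2.4. With four tones in both, the home version is about 2.3 times as dense. On average, 2.2 tones per burst fall within an octave of the signal, compared with one in the booth.

Household noise is a weak candidate because thresholds are expressed relative to quiet. It would raise the quiet threshold most and tend to reduce measured masking. Lapses and touchscreen errors could add a few decibels, but they affect both measurements, and counterbalancing handles practice. A small loudspeaker could produce distortion near 600 Hz, and reverberation could blur the staggered onsets, although neither is likely to cost 18 dB across twenty listeners at ordinary levels and distances.

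Greater density also increases energetic masking. However, the protected band runs from about 476 to 756 Hz, whereas the auditory filter at 600 Hz is only about 90 Hz wide. Maskers reach only its skirts in either version, and the same nearest frequencies are allowed in both. Multiplying the average leaked power by 2.3 adds roughly 3.5 dB, well short of the gap.

Perceptual segregation can change much more steeply. The listener must pick out a repeating tone from randomly changing neighbors. In the booth, many maskers lie several octaves above it and are easily heard as separate. At home, every masker lies within about 1.6 octaves, and almost every burst contains a nearby tone that could be confused or grouped with the signal. Such confusion can shift thresholds by tens of decibels.

Most of the gap would therefore probably reflect greater informational masking caused by the narrower masker range. Confidence is fairly high for the range as the cause, and moderate for the exact division between mechanisms. Running the home range in the booth would separate stimulus from setting.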